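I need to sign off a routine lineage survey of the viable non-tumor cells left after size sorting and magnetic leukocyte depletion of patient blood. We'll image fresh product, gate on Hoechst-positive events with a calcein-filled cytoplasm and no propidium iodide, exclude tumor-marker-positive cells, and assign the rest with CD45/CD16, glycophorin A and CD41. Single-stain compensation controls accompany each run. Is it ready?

Spillover is the obvious concern with so many colors, but the single-stain controls provide for that. More interesting is that we collect by size and identify by surface, which lets large objects with no surface accumulate unnamed. In these products, bare nuclei can be the commonest DNA-positive background, and get mistaken for erythroblasts unless scored as concanavalin A-positive and lineage-negative.

For that mistake to happen, though, DNA alone has to be enough to get an event counted. Our gate also demands cytoplasm that holds calcein and a membrane that shuts out propidium iodide. A bare nucleus has neither, so it is gone before any lineage is assigned, and it doesn't belong in a survey of viable cells anyway.

The antibodies will therefore be judging intact cells, which is what they are suited to. I'll approve the panel as written and report each lineage as a share of viable non-tumor cells.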